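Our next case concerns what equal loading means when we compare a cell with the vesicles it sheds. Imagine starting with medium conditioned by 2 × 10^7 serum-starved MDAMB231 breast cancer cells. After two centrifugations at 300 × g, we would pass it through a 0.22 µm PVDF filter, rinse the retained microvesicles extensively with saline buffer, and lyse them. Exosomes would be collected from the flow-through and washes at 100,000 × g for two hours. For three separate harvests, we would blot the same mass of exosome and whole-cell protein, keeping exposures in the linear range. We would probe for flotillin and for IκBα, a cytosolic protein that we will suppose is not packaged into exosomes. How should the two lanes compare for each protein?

I start with what equal loading was designed for: comparing similar cell lysates, where a microgram represents about the same number of cells in each lane. Here a microgram of exosomes comes from vastly more cells than a microgram of lysate, so I am comparing composition. That is still valid, provided the protein in the pellet is mostly vesicular. Serum starvation helps, because it removes most of the serum protein and bovine vesicles that would otherwise take up the load.

Could dying cells put IκBα into that pellet? Starvation kills some cells, and 300 × g leaves small debris behind. However, the spins remove intact cells before they can rupture on the filter, and the filter retains larger fragments. Free IκBα, even bound to NF-κB, is far too small to pellet efficiently in two hours at 100,000 × g. To give a band approaching the lysate's, cell-like material would have to make up a large share of the pellet protein. Residual medium and small fragments should contribute a faint trace at most from a reasonably healthy culture.

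I also wonder about yield, since this many cells may provide only a few to a few tens of micrograms, as a rough estimate. That limits how much I can load, but doesn't alter the comparison if I match the lysate to it. Flotillin associates with the membranes from which exosomes form, while whole-cell protein includes a great deal of nuclear and cytosolic material that dilutes it.

I therefore expect flotillin in both lanes, probably stronger in the exosome lane, and IκBα clearly present in the cell lane but absent or barely detectable in exosomes. That pattern would show selective composition per microgram, without telling me what fraction of the cell's flotillin is exported.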